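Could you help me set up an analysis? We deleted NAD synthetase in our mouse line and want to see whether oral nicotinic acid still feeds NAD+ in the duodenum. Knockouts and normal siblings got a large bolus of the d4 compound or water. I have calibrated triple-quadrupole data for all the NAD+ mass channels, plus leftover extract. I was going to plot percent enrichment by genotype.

Make your main figure absolute NAD+ in bolus versus water animals. Enrichment could sit near zero in knockouts that respond well, because BST1 can take the deuterated base off nicotinic acid riboside (NAR) and attach ordinary nicotinamide. That gives nicotinamide riboside (NR), and then NAD+, with neither label nor synthetase.

1. Convert M+0 through M+4 to amounts per milligram, corrected for natural abundance.
2. For each genotype, subtract the water mean from the bolus mean for total, M+0 and labeled NAD+. Include confidence intervals.
3. Judge the response by the total. Expect the normal siblings to gain mostly M+3, which checks your tracer.
4. Run the leftover extract for NAR, NR and nicotinamide isotopologues. An M+0 gain matching the total, alongside increased labeled NAR and unlabeled NR, argues for exchange. Otherwise, slower NAD+ use is still a candidate. Bear in mind that labeled nicotinamide lets exchange imitate direct incorporation.

This route has had little testing in vivo, so confine your conclusion to this tissue and dose. Confirming the enzyme would take an additional Bst1 deletion.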